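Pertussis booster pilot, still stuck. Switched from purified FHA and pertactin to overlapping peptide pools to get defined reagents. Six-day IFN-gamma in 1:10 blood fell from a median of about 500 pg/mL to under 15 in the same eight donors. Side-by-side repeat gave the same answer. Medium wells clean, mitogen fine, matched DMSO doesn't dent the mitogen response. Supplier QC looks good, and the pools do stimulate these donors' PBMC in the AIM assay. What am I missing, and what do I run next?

My best bet is that the peptides don't last in six-day blood culture. Plasma and cell peptidases probably destroy them early, while proteins keep feeding antigen presentation. Good pools can therefore work in a short PBMC assay like AIM and give almost nothing here, with the mitogen unaffected. This isn't seen in every lab and the mechanism is unproven, so check it in your donors.

The proteins may also have supplied an innate stimulus that the peptides lack. FHA can activate monocytes, and either preparation may carry endotoxin. The resulting IL-12 and IL-18 amplify a small T cell response and recruit NK cells, so your 500 pg/mL may have overstated specific output. AIM shows recognition, but those cells may make little IFN-gamma, especially after acellular priming.

Also, a 200 µL well at 1:10 holds only about 10,000 to 25,000 CD4 cells, so it may contain very few specific ones. Check that your dose is 1 to 2 µg/mL per peptide, rather than for the whole pool.

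I'd run these together on three or four donors, with matched unstimulated controls:

- Run pools and proteins in 0.5 to 1 mL of undiluted blood for 24 hours, which gives more cells and less time for degradation, alongside the six-day assay. Pools that work only at 24 hours, with proteins working in both, point to a format problem.
- Compare ordinary 1:10 blood with washed blood cells in serum-free medium, and try fresh peptide on days 1 and 3. Rescue suggests peptide loss, but neither is an established fix.
- Test the proteins with and without HLA class II blockade, including an isotype control, and measure their endotoxin. IFN-gamma that survives blockade suggests an innate source. Overnight IL-6 from proteins but not pools supports innate activity.
- Add about 0.1 ng/mL IL-12 to the pools in the six-day assay. Rescue above IL-12 alone suggests missing amplification.

Meanwhile, measure IL-5 and IL-13 in your saved supernatants. If the pool wells are positive, the peptides are working and IFN-gamma is the wrong sole readout.

If the short assay works, I'd use it for the pilot, remembering that it favours circulating effector cells. Otherwise, use PBMC with AIM plus IFN-gamma and IL-5 ELISpot, at about 250,000 cells per well. If you must keep the six-day format, return to proteins, recombinant if you want defined reagents, with endotoxin below about 0.1 EU/mL in culture. Don't combine protein and peptide results in one series.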